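When does stricter quality control make a result less accurate?

Consider measuring a molecular motor's rotation from a bead fixed to it. Accepting only clear circular tracks seems rigorous, but many working motors produce blobs. The accepted ones can be unusually slow, so speed is underestimated while the kinetic curves look normal.

Or consider recording proton currents in small, fragile tumour immune cells. Leak shifts the voltage at which their weak currents appear to change direction, so insisting on the textbook voltage would probably exclude many sound recordings. Both rules demand something that a class of true cases lacks.

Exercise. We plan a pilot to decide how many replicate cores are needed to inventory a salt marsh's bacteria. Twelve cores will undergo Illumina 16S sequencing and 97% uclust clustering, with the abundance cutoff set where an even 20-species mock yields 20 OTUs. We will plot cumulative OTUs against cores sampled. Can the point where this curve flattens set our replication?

Solution. The threshold is tuned on uniformly strong positives, then applied where many positives are weak. Mock species pass as clear circles and large currents do, while scarce marsh bacteria are rejected along with the noise. Yet scarce, patchy organisms are just what additional cores contribute. The curve is likely to flatten too soon, and we would collect too few cores.

Before plotting it, abandon the requirement that the cutoff bring the mock to 20. Remove OTUs with one or two reads, and provisionally those below 0.005% of all reads. Try cutoffs on either side, going lower if credible OTUs abundant in a few cores disappear.

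False OTUs would keep the curve climbing, so a mock that stays several-fold too rich still needs attention. Examine its extra sequences for chimeras and contamination, and exchange uclust, which can generate hundreds, for UPARSE, mothur or a denoiser. Choose the number of cores from that reprocessed, mildly filtered table.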